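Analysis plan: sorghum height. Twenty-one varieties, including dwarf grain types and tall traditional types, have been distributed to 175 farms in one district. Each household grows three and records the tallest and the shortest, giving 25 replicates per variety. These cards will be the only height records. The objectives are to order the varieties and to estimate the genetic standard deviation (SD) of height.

Dwarf and tall types will seldom swap places, so genetic SD may well exceed twice the residual SD. That range can require more than 100 replicates per variety, whereas about 30 generally suffice below it. With 25, the tallest and shortest entries are likely to receive huge variances and negligible weights, biasing genetic SD downward.

We will estimate variety means with a Thurstonian model, fixing residual variance at one, and derive quasi-variances, q, from their covariance matrix. Before going further, we will plot q against the means and list entries that were always tallest or always shortest. None will be excluded, because exclusion also narrows the spread. A provisional genetic variance will come from REML with random variety effects and weights 1/q.

Because the replication thresholds rest on a narrow set of simulations, we will simulate our own allocation through both stages, including true SDs well above the provisional value. If q explodes at the extremes, or simulation shows material bias or frequent failed fits, we will report only the order until more farms are added. No correction factor will be applied.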